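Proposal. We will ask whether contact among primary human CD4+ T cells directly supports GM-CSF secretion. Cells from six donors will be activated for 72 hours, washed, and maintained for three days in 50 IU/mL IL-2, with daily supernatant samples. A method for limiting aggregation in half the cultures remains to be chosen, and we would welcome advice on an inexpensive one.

Review. Your inference needs an intervention that removes contact and spares everything else. Sustained interventions seldom do, because cells adapt to them, and their output follows their new condition. A rocker is the cheap option, but GM-CSF secretion tracks activation, so any decline in activation would inflate the apparent direct contribution of contact.

Under gentle agitation, previously activated CD4+ cells can show lower CD25 and ICAM-1 despite IL-2 supplementation. Clusters may help maintain activation, though this is unproven. As laboratories' findings conflict, please verify it locally.

Use the rocker, with static controls matched for donor, plate, volume and density. Measure both markers' intensity at the split and at every sampling, along with clustering and viability. Normal growth is no substitute. Should the markers fall, present the secretion gap as the combined result of agitation, contact and activation, and add static wells with LFA-1 blockade as a second test of contact.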